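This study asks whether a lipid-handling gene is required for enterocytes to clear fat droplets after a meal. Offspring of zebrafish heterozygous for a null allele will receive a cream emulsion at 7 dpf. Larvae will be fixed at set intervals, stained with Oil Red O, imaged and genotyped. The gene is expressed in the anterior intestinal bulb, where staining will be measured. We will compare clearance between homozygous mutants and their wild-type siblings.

In week-old larvae, specialized mid-intestinal enterocytes pinocytose luminal material, including enough ordinary morpholino to reduce gene expression partially. For a target in those cells, immersion at 20 µM from 24 hours before feeding through the challenge can replace an egg injection that has worn off. Our target lies in the anterior bulb, outside the segment where uptake is seen, and a null allele does not wear off. We will therefore use the conventional genetic comparison, with no immersion arm.

An observer unaware of genotype will outline the bulb and measure the fraction of its area that is stained. Each larva will contribute one value. We will model staining by genotype, time after feeding and their interaction, with clutch as a blocking factor. The interaction, reported with its confidence interval, will be the primary test of altered clearance.

Separate siblings will receive food containing fluorescent microspheres to assess intake and transit. Unfed larvae of each genotype will provide baseline staining, and damaged specimens will be excluded before genotypes are revealed.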